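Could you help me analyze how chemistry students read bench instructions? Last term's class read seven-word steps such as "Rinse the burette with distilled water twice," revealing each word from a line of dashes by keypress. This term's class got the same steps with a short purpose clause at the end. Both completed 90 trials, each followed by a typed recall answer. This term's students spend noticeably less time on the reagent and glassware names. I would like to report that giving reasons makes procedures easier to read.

Hold off on that claim, because giving reasons also made the sentences longer. In this task, longer sentences can reduce time on the original words by something like 25%, even when the extra material follows them and recall gets harder. Your speedup could arise without the reasons helping at all.

1. Collect a control of equal length. This matters most. Compare each purpose clause with a neutral clause containing as many words, and retire last term's class as the baseline for that question.

2. To measure length itself, include the bare steps and allocate versions at random, ideally varying length within students too. A display with no advance dashes would test the unproven idea that readers hurry when they see a long line ahead.

3. For the bare and extended versions, keep only the words they share. Fit log(RT) ~ length * trial + (1 | student) + (1 | item), adding supported random slopes. Standardize trial and set bare to −0.5 and extended to +0.5. With b as the length coefficient, report 100 × (exp(b) − 1) percent. Avoid residualizing each student's times, since that wipes out differences between classes.

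4. Repeat the fit without previously final words such as "twice," and without any word directly after an insertion. This shows whether the effect extends beyond the lost end-of-sentence pause.

5. Before deciding that students got bored, fit correct ~ length * trial + (1 | student) + (1 | item) as a logistic model. Getting faster and more accurate points to learning, while getting faster and less accurate points to disengagement.

6. Keep the 90 trials, any fillers and the balance of reagent and glassware questions fixed. Students adapt to what you ask, though those timing shifts are comparatively small.

The evidence for the length effect is narrow and does not establish its size for mixed-length lists or clauses that complicate parsing. Your bare-versus-neutral contrast will show how large it is in your materials.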